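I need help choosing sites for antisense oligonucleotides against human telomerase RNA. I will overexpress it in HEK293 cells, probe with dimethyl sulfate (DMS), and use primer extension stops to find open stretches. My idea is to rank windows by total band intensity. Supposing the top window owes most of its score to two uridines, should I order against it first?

Reproducible DMS stops at uridine in this RNA often coincide with pseudouridine, so those bands need not mean that the window is open. Results differ between labs, so test both sites. Map cellular RNA with and without the carbodiimide CMCT, beside a CMCT-treated unmodified transcript, stripping with alkali before primer extension. A stop exclusive to CMCT-treated cellular RNA indicates probable pseudouridine. Keep both bands in your profile as possible pseudouridines meanwhile, but choose your first oligonucleotides from a ranking based on A and C.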